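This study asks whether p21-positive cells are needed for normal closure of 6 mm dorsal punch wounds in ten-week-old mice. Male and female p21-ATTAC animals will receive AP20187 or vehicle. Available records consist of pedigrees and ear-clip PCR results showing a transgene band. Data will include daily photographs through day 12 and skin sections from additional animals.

**Eligibility.** Both arms will contain only homozygotes, confirmed by PCR distinguishing inserted and empty loci. A transgene band alone also admits heterozygotes, which may make too little caspase to respond to one dose.

**Exposure.** Mice will receive 2 mg/kg AP20187 or vehicle shortly before wounding, because stored mRNA supplies p21 protein from about 90 minutes after injury. A day 3 cohort will test timing, and treated wild types will control for off-target effects.

**Primary outcome.** We will compare 100 × area/day 0 area across days 1–3, with the mouse as the unit. Final closure alone could miss an early delay.

**Depletion.** We will count cells containing p21 protein at about 24 hours, separately in dermis and epidermis. Effects will be attributed only to depleted populations.

**Interpretation.** Any heterozygotes will be analyzed separately. Overlapping curves without verified depletion will be considered inconclusive, and the same regimen will be assessed in homozygotes before any schedule change. Support for the two-copy requirement is thin and findings vary among laboratories, so our depletion counts will determine whether it applies here.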